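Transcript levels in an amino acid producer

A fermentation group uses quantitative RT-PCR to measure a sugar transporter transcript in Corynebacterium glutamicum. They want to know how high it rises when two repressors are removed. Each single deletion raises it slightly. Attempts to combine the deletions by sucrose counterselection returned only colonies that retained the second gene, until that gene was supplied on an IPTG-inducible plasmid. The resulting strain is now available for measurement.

Start with how the colonies arise. Suppose a fraction p of recombination events yields the deletion, and those cells are recovered with efficiency w relative to revertants. Their share of colonies is f = pw/(pw + 1 − p), and the chance of finding none among n independent colonies is (1 − f)^n. Lethality makes w zero, but a small p or a growth disadvantage compounded over generations can give the same empty screen.

Now consider the measurement. Let T(x) be the transcript level at repressor concentration x. We want T(0), but an uninduced culture gives roughly T(leak) + b, where b represents antibiotic and plasmid effects. Leak pulls the result toward the single mutant, and b can have either sign. Replication removes neither error.

Losing the plasmid removes both errors and tests viability independently of p. Therefore, freeze the strain and passage independent cultures for several days in rich medium lacking antibiotic and IPTG. Each daily 1:1,000 dilution allows log2(1,000), or about ten, generations. Plate every passage, replica plate with and without antibiotic, and retain the earliest sensitive clones. Verify both deletions and plasmid loss by PCR, including a reaction internal to the supplied gene.

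These clones share an ancestor, so they also share its accidental mutations. It follows that the parent, intermediate and cured genomes all need sequencing. Return any additionally damaged gene to a cured clone, confirm expression and measure growth. A decline suggests suppression, while no change argues against a loss-of-function suppressor. Disrupt that gene alone in the parent, measure the transcript, and report the complete genotype.

Finally, measure T(0) and growth beside plasmid-free wild type and single mutants, without additives.

This reasoning cannot guarantee viability, and experimental support is limited. If the mutant keeps a plasmid that a control readily sheds, or cured clones are very sick or rely on suppressors, withdraw IPTG, measure x and describe the cells as depleted.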